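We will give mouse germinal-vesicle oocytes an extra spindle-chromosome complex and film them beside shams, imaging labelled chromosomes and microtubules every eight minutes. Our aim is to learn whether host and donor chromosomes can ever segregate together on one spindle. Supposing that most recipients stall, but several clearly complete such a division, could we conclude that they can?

These cells are both manipulated and illuminated, so I considered whether the assay might weigh more heavily on one group. That happens in bacterial export assays, where a dose of chase metal tolerated by one strain overloads another. Here, added chromosomes may sensitize oocytes to imaging and inflate the number that stall, despite identically filmed shams.

To mislead, however, that effect needs a claim about how often division fails, or why. Such a claim would require unfilmed groups. Yours is only that joint segregation is possible, and stalling in other oocytes cannot undo a division that you have clearly recorded.

The conclusion would stand. Film as proposed, follow the chromosomes through anaphase, and present those movies as evidence that one spindle can segregate both sets.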